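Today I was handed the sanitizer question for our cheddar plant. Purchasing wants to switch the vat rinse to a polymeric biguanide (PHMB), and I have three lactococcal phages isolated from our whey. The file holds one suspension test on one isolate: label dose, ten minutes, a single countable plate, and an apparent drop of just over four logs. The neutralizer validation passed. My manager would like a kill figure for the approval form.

I can't sign from that plate. PHMB can clump intact phages, and a clump of 100 makes one plaque, mimicking two logs of kill. The neutralizer control never exposes phage to active product, so it would miss this.

I need to compare times and dilutions. I'll expose each isolate, at 10⁷ PFU/mL or more in 1% whey, to water and several doses, including the label's, in three independent trials. I'll sample beforehand and at 2, 10, 20 and 30 minutes, neutralize 50-fold, and plate tenfold steps beyond the first expected blank.

Each dilution gets its own titer: plaques × 50 ÷ (mL plated × dilution). Do counts fall tenfold per step? Do any rebounds stay within the water control's scatter?

If either check repeatedly fails, I'll write "not quantifiable, aggregation suspected" and give the highest well-supported titer from ten minutes onward as minimum survival. Otherwise I'll report only a reduction in PFU, since stable clumps could pass. The evidence for clumping is thin, so I'll request electron microscopy of treated and untreated phage before claiming either aggregation or kill.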